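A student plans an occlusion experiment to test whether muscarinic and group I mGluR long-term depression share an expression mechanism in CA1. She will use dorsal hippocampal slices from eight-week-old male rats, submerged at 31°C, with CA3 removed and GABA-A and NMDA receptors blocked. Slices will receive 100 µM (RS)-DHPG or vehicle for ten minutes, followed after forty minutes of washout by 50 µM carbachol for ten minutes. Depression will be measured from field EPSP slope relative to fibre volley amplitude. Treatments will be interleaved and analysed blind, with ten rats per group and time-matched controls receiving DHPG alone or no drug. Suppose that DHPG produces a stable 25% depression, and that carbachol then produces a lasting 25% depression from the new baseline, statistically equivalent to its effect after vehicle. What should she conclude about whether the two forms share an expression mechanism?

Occlusion works by using something up. If one treatment exhausts a process, a second treatment that needs the same process has nothing left to act on. Here the response falls from 100 to 75 after DHPG, and then to about 56 after carbachol. Carbachol keeps its full proportional effect, which is what two independent mechanisms would predict.

Several misleading explanations are already covered. The DHPG-only slices would reveal a first depression that was still deepening, and the untreated slices would reveal rundown. Relating slope to fibre volley allows for changes in the number of axons recruited. Removing CA3 and blocking GABA-A and NMDA receptors limits contributions from bursting, inhibition and NMDA-dependent plasticity. The second depression should therefore be real.

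Now consider what a shared mechanism would predict. Imagine that both drugs remove the same AMPA receptors, and that each application removes a quarter of those present, with a floor at 40 percent of the original response. The first application leaves 75 and the second leaves about 56. These are exactly the same numbers, obtained from a single mechanism.

To separate the two readings, she must know that DHPG had taken its mechanism to the limit. Ten minutes at 100 µM is a conventional way to induce depression, but nothing in her design shows that it saturates depression in these slices. A stable plateau shows only that the effect lasts. A second dose of DHPG might itself have removed another quarter, and nobody would conclude that DHPG uses a different mechanism from DHPG. More rats or tighter statistical equivalence cannot resolve this.

She can confidently conclude that this DHPG treatment does not occlude carbachol depression, but whether the two share an expression mechanism remains open. She should repeat DHPG, with washouts, until it adds no lasting depression, and then compare carbachol with a further DHPG application in time-matched slices. Because receptor desensitisation can imitate saturation, she should check that the last DHPG application still produces its acute, reversible depression. If carbachol retains its full lasting effect when DHPG can add none, she will have good evidence that their expression mechanisms are at least partly distinct.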